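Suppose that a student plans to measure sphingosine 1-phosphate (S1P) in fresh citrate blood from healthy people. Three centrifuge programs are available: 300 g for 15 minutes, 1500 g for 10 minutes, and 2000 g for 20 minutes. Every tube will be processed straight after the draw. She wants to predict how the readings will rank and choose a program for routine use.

Question 1. Should she expect the strongest program to give the least S1P?

Answer. She should not assume so. The 300 g program reads much higher because platelets remain. If the 1500 g program removes most of them, it should read lowest, with the long 2000 g program slightly above it.

Question 2. What must she measure before relying on that ranking?

Answer. Findings vary among laboratories, and a moderate spin sometimes leaves plenty of platelets. She should split blood from several donors between the two faster programs, then count platelets and assay S1P in each portion.

Question 3. How do those measurements decide her routine?

Answer. If many platelets remain at 1500 g, she should re-spin the separated plasma at 15,000 g for 10 minutes before freezing and compare again. If few remain, she should adopt 1500 g, whether it reads lower, equal or higher. To carry over a reference mean from the harder program, she should match the dilution corrections and multiply that mean by exp(mean(ln(moderate/hard))), calculated from her donor pairs.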